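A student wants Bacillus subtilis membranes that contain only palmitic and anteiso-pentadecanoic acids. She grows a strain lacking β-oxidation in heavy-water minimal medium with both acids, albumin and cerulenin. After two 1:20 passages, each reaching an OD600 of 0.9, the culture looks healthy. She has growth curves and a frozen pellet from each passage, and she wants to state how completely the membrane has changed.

Dilution accounts only for inherited fatty acids, so it cannot reveal any that cells make along the way.

**1. Can she report 99.75% replacement?**

She cannot. The residue of 20^(-2), or 0.25%, assumes that synthesis stopped instantly and completely, and healthy growth does not establish that. Until she analyzes her pellets, she should report two passages and an unknown native content.

**2. How should she decide when to harvest?**

She should run GC/MS on fatty acid methyl esters from every passage, stopping when iso-branched chains and anteiso-17:0 fall below her tolerance. She should allow five to eight passages for clearance and adaptation. That range has narrow support, and residual synthesis is an untested explanation for the delay, so her own measurements must decide.

**3. How can she tell whether the cerulenin is working?**

At each transfer, she should inoculate a parallel flask containing cerulenin but no fatty acids. Growth there means the block has failed. A clear flask still permits low-level synthesis, so she needs the GC/MS as well.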